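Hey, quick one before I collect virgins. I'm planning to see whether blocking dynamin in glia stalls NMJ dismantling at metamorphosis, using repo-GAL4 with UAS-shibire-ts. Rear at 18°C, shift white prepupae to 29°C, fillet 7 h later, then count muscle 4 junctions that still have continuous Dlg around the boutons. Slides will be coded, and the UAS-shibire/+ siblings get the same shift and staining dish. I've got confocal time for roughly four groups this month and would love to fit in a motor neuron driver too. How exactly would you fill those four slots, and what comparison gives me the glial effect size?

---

The shift itself is the first thing I'd consider, since 29°C speeds development and Dlg breakdown depends on stage. Your siblings share the shift and start from white prepupae, so that is largely covered, while coded slides and a shared dish handle scoring and staining. An 18°C group would be at a different stage after seven hours, so I wouldn't spend a slot on it.

What the siblings leave open is the driver. They control for the UAS insertion and its leak, but lack both glial GAL4 and the chromosome carrying it. If your repo-GAL4 stock is balanced, as it usually is, they also inherit the balancer instead. You're taking one snapshot of a fast process, so a modest timing difference from either chromosome could look like stalled dismantling. I can't say that repo-GAL4 alone does this, but your current comparison couldn't distinguish it from a dynamin effect. That earns the driver alone a slot.

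This leaves one for the motor neuron experiment. It can share the UAS control, but would lack its own driver control, so any delay there would be provisional. That still seems worthwhile, because three groups are enough to interpret the glial result.

I'd therefore run repo-GAL4 with shibire, repo-GAL4/+ crossed to the UAS stock's background, UAS-shibire/+, and the motor neuron driver with shibire as an exploratory group, all shifted together. Calculate the fraction of muscle 4 junctions with continuous Dlg per animal, and use animals as your replicates.

Your glial effect size is the mean fraction in repo-GAL4 with shibire minus that in repo-GAL4/+, with its confidence interval. I'd be fairly confident attributing it to glial shibire provided the experimental animals also exceed the UAS siblings.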